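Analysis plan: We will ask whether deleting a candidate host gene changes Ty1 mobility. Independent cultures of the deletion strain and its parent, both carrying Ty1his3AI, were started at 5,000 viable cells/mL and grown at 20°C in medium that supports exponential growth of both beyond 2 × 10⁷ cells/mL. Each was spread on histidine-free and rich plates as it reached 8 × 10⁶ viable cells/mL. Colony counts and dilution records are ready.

His+ frequencies can mislead when cultures enter stationary phase, which can lower apparent rates roughly sixfold, or undergo regrowth, which erodes the His+ fraction with each doubling. Here, every culture was plated directly during exponential growth after the same 10.6 doublings, so the usual analysis applies. We will divide His+ counts by viable counts, correcting for dilution, and fit a standard fluctuation model to each strain's counts. We will compare the apparent rates with confidence intervals and report harvest phase and doublings. No adjustment for harvest timing is needed.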